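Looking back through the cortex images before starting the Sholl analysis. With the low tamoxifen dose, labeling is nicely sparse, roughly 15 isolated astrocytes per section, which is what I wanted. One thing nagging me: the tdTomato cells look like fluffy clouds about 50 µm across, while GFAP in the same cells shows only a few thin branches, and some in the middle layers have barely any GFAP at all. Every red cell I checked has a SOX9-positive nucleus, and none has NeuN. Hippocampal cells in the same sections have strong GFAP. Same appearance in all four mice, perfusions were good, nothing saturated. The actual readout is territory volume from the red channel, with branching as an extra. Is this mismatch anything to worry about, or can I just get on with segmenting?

You can get on with segmenting, because this is how healthy cortical astrocytes look. tdTomato fills the fine processes that make up the cloud, whereas GFAP marks only the main branches, a small fraction of the cell. Middle cortical layers normally have very little GFAP and hippocampus has plenty. A 50 µm territory is about right, and SOX9 without NeuN confirms the identity.

A few choices will keep the measurements clean:

- Select cells from the red channel alone, since requiring GFAP would bias you toward particular layers and more reactive cells.
- Keep only cells with one SOX9 nucleus and a territory fully inside the stack. Touching pairs can pass for one large cell, and thin sections truncate most territories. If few are complete, report projected area or cut future sections at about 100 µm.
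- Apply one thresholding rule, blind to group, and measure the volume enclosed by the outer boundary. Try it on a few bright and dim cells first.
- Record the layer, and treat the mouse as your experimental unit.

For Sholl analysis, the finest processes are below confocal resolution, so trace only the major tdTomato branches, using steps of about 5 µm. GFAP Sholl is fine in hippocampus, but in these cortical cells it would mostly reflect how much GFAP they express.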